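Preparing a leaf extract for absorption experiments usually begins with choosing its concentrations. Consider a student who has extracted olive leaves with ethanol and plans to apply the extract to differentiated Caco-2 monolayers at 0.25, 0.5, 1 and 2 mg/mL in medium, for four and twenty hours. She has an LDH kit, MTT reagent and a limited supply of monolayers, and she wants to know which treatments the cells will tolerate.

Most people would test 2 mg/mL and assume anything weaker is safe. Yet some ethanolic extracts give a bell-shaped leakage curve, appearing harmless at precipitating doses while injuring membranes at doses four to eight times lower. How common this is remains unknown, and precipitation is only the suspected cause.

Instead, test seven twofold concentrations from about 0.03 to 2 mg/mL together, at both times. Prepare them in ethanol and add equal volumes to medium. To save monolayers, omit only doses you will not use.

Using vehicle and full-lysis wells, plot LDH release as 100 × (treated − vehicle) / (lysis − vehicle). Move up from the weakest dose and stop at the first above 10%. Only tested doses beneath it qualify. Measure MTT on the same washed monolayers, remembering that leaking cells can still reduce it strongly after a few hours.

To check solubility, read cell-free mixtures at 370 nm, spin briefly at low speed, and reread the supernatants. A rising percentage loss signals precipitation. Lastly, add extract to lysate to test for interference, and monitor LDH during uptake itself.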